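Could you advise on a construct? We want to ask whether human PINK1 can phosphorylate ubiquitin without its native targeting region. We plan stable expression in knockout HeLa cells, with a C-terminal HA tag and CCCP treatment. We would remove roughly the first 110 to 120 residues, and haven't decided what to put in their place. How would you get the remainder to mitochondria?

You are replacing a journey with something chosen for its destination. Wherever function takes further steps, correct positioning can conceal their failure. In mutant fruit flies, the actin cones that separate sperm can travel normally without enclosing each sperm in membrane, so watching them overstates success.

For you, convincing mitochondrial HA staining could hide a kinase that never switched on. You might then declare the native region indispensable when your replacement was at fault.

PINK1 fixed directly to the outer membrane by an OPA3 anchor can be abundant and give no detectable ubiquitin or Parkin phosphorylation, even after depolarization. It probably needs to engage the TOM import complex. Findings differ, and anchored fusions have been reported to recruit Parkin, so check any anchor you try.

I would join an HSP60 presequence to residues 111–581. Don't cut further: Ile111 starts a predicted helix that packs against the C-terminal extension, and slightly shorter fusions express normally but fail to activate. At matched expression, compare your fusion with wild type and kinase-inactive D384A. Give vehicle or 10 µM CCCP for three hours, then measure mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin separately.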